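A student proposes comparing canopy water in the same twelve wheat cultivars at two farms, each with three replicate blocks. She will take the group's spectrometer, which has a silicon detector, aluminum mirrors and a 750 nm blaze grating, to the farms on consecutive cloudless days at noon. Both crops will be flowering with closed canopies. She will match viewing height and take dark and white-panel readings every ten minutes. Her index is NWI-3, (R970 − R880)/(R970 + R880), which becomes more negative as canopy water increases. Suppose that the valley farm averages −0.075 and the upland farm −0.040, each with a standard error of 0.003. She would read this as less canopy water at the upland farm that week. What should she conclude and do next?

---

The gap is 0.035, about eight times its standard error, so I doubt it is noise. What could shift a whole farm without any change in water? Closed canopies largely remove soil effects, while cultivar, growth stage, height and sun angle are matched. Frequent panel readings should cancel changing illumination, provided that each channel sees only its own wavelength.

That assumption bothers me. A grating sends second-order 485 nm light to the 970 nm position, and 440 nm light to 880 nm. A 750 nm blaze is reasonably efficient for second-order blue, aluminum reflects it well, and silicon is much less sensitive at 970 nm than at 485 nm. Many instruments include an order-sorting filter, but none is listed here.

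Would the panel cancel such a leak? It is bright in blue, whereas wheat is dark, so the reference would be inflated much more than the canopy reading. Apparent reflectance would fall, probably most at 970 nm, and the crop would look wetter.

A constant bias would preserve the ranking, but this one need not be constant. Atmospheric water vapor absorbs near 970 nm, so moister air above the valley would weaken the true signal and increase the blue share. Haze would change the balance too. But how much could it change? She carries the same spectrometer to both farms, so the mirrors, grating and any filter are identical, and only the difference between two cloudless noon skies is left to act.

Her indices correspond to reflectance ratios of about 0.86 and 0.92, which are seven percent apart. Suppose there were no filter, and blue light added a tenth to the panel signal at 970 nm. To create that gap, the addition would have to reach about 18 percent in the valley, which means nearly halving the true 970 nm light relative to the blue. That wavelength lies on the shoulder of the vapor band, and I would expect a far smaller change between consecutive clear days. A ten percent drop would move the index by only about 0.005, against her 0.035. Nor does anything suggest that the filter is missing, since a short description would not normally list it and her values are ordinary for wheat.

Any instrument bias should therefore be largely shared by the farms. She should conclude that the upland canopies held less water that week, and report the index difference of 0.035 with a standard error of about 0.004. She can then look into causes, such as soil moisture, rainfall and biomass.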